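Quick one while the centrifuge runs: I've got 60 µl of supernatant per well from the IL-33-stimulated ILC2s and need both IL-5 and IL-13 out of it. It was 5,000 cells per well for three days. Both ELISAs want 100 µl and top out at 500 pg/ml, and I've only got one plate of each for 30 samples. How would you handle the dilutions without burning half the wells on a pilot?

I'd skip the pilot and run single wells at 1:50 and 1:1,000, covering roughly 1 to 500 ng/ml.

1. Add 10 µl supernatant to 490 µl assay diluent for 1:50.
2. Transfer 20 µl of that into 380 µl for 1:1,000. Each dilution supplies both ELISAs.
3. Load 60 sample wells and 16 wells of duplicate standards and blanks per plate. If the strips are removable, save two for repeats with fresh standards.

That assumes IL-2 or IL-7 was present. With IL-33 alone, expect less cytokine and use 1:10 (25 µl plus 225 µl) and 1:200 (15 µl of that plus 285 µl). Use 1:10 for any unstimulated controls too.

Calculate from whichever dilution lands nearest mid-curve, and freeze the leftover supernatant at −80 °C.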